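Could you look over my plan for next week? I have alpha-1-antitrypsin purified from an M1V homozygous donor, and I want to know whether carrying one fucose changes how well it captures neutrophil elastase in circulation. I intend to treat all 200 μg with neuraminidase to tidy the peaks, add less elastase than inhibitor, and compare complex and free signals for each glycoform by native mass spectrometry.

Keep half undigested. Monofucosylated M1V gives relatively more elastase complex than non-fucosylated M1V, and neuraminidase erases that difference while leaving the fucose attached. Your plan would therefore miss it. Why this happens is unsettled.

Exchange both halves into 200 mM ammonium acetate and give them equal substoichiometric elastase doses. In each, find glycoforms differing by one fucose (146 Da), calculate their complex-to-free intensity ratios, and divide the fucosylated ratio by the non-fucosylated one. Repeat independently. If the halves disagree beyond scatter, answer your question from the undigested half.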